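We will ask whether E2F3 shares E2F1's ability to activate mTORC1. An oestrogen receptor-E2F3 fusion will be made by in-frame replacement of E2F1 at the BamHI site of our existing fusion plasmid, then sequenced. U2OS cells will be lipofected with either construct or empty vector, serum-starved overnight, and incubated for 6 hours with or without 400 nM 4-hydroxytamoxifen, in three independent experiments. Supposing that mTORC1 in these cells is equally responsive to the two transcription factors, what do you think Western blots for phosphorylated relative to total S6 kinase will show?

Each construct is compared with itself without 4-hydroxytamoxifen, so lipofection stress and starvation are shared. Empty vector reveals any effect of the drug alone, and total S6 kinase corrects for loading and kinase abundance.

Transfection efficiency does not cancel in that ratio, because untransfected cells contribute S6 kinase and dilute the response. For illustration, a threefold rise in half the cells appears as twofold in the lysate. However, U2OS cells transfect well, and plasmids with the same backbone, delivered in parallel, should suffer similar dilution.

Fusion abundance need not cancel either, since E2F1 and E2F3 may differ in stability. Hiding one response would require very poor expression of that fusion, which is unlikely with the same promoter and tag and a verified reading frame. An oestrogen receptor blot would help interpret any modest difference.

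Given equal responsiveness, the blots should show phosphorylated relative to total S6 kinase rising by a broadly similar amount with either fusion after 6 hours of 4-hydroxytamoxifen. Uninduced cells should remain near baseline, allowing for slight leakiness, and empty-vector cells should show little or no drug response.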